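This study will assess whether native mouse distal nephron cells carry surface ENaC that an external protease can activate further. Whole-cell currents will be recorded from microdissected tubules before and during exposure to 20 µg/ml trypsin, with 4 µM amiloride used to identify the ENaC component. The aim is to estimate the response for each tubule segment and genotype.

Amiloride will be removed and restored every two minutes throughout, giving an amiloride-sensitive current, ΔI, for each cycle. With trypsin starting at minute zero, each cell yields R = ΔI(+3)/ΔI(−1). The outcome will be R minus the mean R of mock-exchanged cells of the same segment and genotype.

We will not await a plateau, because responses decline after peaking at roughly 3–5 minutes, and late connecting tubule and collecting duct currents increase even when untreated. Since the schedule derives from a single laboratory, pilots will confirm peak timing and complete washout.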